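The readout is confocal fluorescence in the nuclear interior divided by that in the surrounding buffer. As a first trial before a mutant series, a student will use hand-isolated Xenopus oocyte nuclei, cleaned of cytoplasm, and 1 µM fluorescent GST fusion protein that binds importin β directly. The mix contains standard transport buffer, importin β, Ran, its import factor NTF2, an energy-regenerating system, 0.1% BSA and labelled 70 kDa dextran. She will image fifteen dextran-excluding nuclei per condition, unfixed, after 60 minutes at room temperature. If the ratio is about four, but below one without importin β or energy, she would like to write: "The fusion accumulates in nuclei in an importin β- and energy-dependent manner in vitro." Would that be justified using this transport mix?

I need this mix to support a complete import cycle without cytoplasm. The fusion binds importin β directly, so it doesn't need importin α. Ran, NTF2 and energy are supplied, and the nucleus brings its own RCC1 to generate RanGTP. There is no added RanGAP or RanBP1, which makes me wonder about recycling importin β. However, RanBP2 on the cytoplasmic face of the pores holds SUMO-modified RanGAP and has Ran-binding domains of its own, so I expect both functions to stay with the isolated nucleus. Poor recycling would in any case reduce accumulation, and would not manufacture a ratio of four.

Could damage mislead her? Oocyte nuclei can swell and lose soluble contents in aqueous buffer, and 0.1% BSA provides little colloid osmotic support. But she scores only nuclei that exclude 70 kDa dextran, which removes those with torn or grossly leaky envelopes. Imaging them unfixed avoids redistribution during fixation.

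These nuclei are large, so I should check the timing. With a radius around 200 µm and a diffusion coefficient of even 10 µm²/s, r²/6D is about eleven minutes. An hour is reasonable. Signal loss with depth would tend to lower the ratio, and measuring the interior keeps rim binding out of it.

Could the fusion simply diffuse in and stick to something? Then I would expect accumulation without importin β or energy too, and both ratios would be below one in the outcome described. The same controls dispose of free dye or cleaved fragments as the source of enrichment. Retention after import might contribute, but her sentence claims only accumulation and its requirements in vitro, so it would still be true.

If she gets those results across fifteen intact nuclei per condition, I consider the sentence justified with this mix. She should go ahead as planned.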